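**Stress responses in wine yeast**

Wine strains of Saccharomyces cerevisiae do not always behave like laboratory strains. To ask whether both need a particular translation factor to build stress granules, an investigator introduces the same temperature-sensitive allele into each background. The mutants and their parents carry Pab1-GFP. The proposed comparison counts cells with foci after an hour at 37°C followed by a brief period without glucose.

A quick reading would blame missing granules on the translation factor, when the hour of heat may have suppressed them. It could also overlook a true requirement, since a mutant looks unremarkable beside a parent that barely responds.

Establish a tolerable exposure first. Existing guidance comes from one laboratory and may not transfer to wine strains, so assay each parent after 0, 10, 20, 30 and 60 minutes at 37°C. Express the response as the percentage of cells with foci without glucose minus the percentage with glucose. Reject holds that appreciably lower it.

Ten minutes in prewarmed 37°C medium is the starting choice. Follow it with 10 minutes of warm glucose deprivation and image promptly, including fed and 25°C controls. Within each background, look for a substantially greater loss of response in the mutant than in its parent.

When a parent responds poorly, lessen the heat. Prolonged starvation allows granules to disperse and slow mutants to catch up. An apparently unaffected mutant merits an hour at 33°C, and remains inconclusive until inactivation is confirmed.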